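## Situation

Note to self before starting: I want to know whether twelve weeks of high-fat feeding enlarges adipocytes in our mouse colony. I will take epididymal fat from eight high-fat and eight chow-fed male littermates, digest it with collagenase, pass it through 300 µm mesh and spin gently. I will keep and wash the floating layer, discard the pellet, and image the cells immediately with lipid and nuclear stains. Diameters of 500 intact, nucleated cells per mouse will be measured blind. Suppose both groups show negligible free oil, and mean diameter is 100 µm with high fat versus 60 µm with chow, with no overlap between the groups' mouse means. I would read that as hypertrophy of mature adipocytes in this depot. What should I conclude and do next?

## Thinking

The thing to test is whether isolation could manufacture this difference, since you measure only the cells that survive, pass the mesh and float.

Breakage comes to mind first, because large adipocytes are known to be fragile. But ruptured cells release oil, and you see almost none. Losing the largest cells would also lower the high-fat mean, shrinking your difference. The mesh could likewise trim the top of the distribution, but its openings are three times the larger mean, and that bias again runs against your result.

What about the discarded pellet? It holds stromal cells, precursors and perhaps cells with too little lipid to float. That would matter if you were asking about new adipocyte formation, but mature, lipid-filled cells float, and they are your subject. Could you still miss enough small ones to fake enlargement? Pulling a 100 µm mean down to 60 µm would take a hidden 20 µm cell for every cell recovered, and you would still have an abundant population far larger than typical chow cells.

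Next I wonder whether the objects are really single adipocytes. Free droplets can look convincing, but requiring intact, nucleated cells deals with them. Lipid-laden macrophages can float, particularly from obese fat, but they are small and would drag the high-fat mean down. Flattening under a coverslip could exaggerate large diameters, though those cells would have to be larger already.

That leaves chance or observer bias, and neither is plausible with littermates, blind measurement and eight mouse means per group that do not overlap. The effect is also large, since a 100 µm sphere has about 4.6 times the volume of a 60 µm one.

None of these objections survives, so I would be very confident in your reading. Twelve weeks of high-fat feeding produced hypertrophy of mature epididymal adipocytes in these males. Run the experiment as planned and, if those are the numbers, plot the sixteen mouse means, report the difference with its confidence interval, and write it up.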